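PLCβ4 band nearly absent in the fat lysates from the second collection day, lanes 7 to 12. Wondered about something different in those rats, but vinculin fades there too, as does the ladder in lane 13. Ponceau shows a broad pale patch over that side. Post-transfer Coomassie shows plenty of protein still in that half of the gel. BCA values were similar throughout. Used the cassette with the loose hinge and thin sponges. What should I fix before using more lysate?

Fix the transfer sandwich first. The faded ladder, pale Ponceau patch and protein left in the gel all point to poor transfer on that side, so this blot says nothing about those rats.

1. Uneven pressure is by far the likeliest cause. Replace the loose cassette and thin sponges so the stack closes snugly. Extra filter paper is a reasonable stopgap for thin sponges, but won't fix the hinge.
2. Trapped air or incomplete wetting could contribute. Prewet PVDF fully in methanol if you use it, assemble under buffer, roll each layer, and fill the tank to cover the whole gel.

Test the new setup with ladder or expendable lysate across the full gel width. Even Ponceau staining and little protein left in the gel mean you're ready. If the same side still fails, inspect the electrodes or borrow another transfer module.

PLCβ4 and vinculin are both fairly large, so use a 7.5 to 8% gel and wet transfer at 100 V for about 90 minutes with cooling, or 30 V overnight in the cold. If large proteins linger across the whole gel, reduce methanol to 10%.

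On the repeat, alternate samples from the two collection days so that position can't mimic biology, put a ladder at each end, and check Ponceau before adding antibody. Don't try to rescue the current blot by normalizing to vinculin.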